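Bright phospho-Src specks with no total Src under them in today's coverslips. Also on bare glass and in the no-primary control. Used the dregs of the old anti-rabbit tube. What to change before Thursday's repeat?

Most likely these are aggregates of the old anti-rabbit secondary. They appear without primary and on bare glass, so they aren't phospho-Src, and the dregs are where clumps collect.

For Thursday I'll use a fresh tube, spin it at 12,000 to 16,000 g for 10 minutes at 4 °C, and pipette from the top. I'll dilute it just before use, at my usual concentration, and finish with three 5 minute washes. The less likely source is particles in the blocking buffer, so I'll make that fresh and pass it through a 0.22 µm filter. I'll also keep the coverslips in a humid chamber, since dried antibody leaves specks too.

Before then, I can check on blocked, cell-free coverslips, comparing old secondary (if any remains), fresh spun secondary and buffer alone at today's exposure. Specks with only the old tube would settle it. Specks on all three would mean replacing the buffers and mountant and cleaning the glass. If there's no new tube in time, I'll borrow an anti-rabbit with the same dye.

The primaries can stay as they are. I won't quantify today's phospho channel, and on Thursday I'll look at the no-primary control first.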